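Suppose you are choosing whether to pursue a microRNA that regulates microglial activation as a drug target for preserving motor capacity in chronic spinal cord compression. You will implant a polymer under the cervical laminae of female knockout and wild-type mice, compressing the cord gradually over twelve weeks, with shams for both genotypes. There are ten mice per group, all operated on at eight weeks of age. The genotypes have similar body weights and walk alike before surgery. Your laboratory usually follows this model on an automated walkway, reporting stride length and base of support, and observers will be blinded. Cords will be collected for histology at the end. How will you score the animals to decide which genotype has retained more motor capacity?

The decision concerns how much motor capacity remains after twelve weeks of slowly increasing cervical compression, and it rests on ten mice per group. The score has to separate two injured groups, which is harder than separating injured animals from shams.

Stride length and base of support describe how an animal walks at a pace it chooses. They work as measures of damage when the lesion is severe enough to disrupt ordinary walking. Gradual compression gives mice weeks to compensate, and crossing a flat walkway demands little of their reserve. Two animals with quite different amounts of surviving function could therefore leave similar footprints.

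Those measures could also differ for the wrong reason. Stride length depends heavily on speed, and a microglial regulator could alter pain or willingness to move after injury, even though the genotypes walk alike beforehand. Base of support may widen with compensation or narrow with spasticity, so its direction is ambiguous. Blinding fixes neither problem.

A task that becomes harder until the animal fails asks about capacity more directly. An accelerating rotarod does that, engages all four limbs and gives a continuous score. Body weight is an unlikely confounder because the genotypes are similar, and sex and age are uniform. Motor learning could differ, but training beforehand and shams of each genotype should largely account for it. Pain is the difficulty that those controls leave untouched, because a difference could emerge only under compression. What would I see if the better-preserved genotype were also the more sensitive one? It might guard its paws with short steps and a broad stance, look worse on the walkway, and still last longer on the rod. With motor scores alone, I could not tell which result to believe.

That is only a possibility, and the gene's role in microglia does not give me its direction. Sensory testing would show whether it applies. Withdrawal responses themselves need movement, however, so I also want a measure of capacity that depends little on paw comfort. Speed during continuous swimming fits that need.

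I will decide on swim speed and rotarod latency at week twelve, each compared with matched shams, giving swimming priority if they disagree. Mechanical and thermal sensitivity will be followed alongside gait from baseline, and a worse stride in the more sensitive group will not count as motor loss unless those performance tests agree. The rod will be introduced only in the last week, because fortnightly sessions might amount to therapy. I am fairly confident in the resulting ranking, though attributing any gait difference to pain would remain an inference.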